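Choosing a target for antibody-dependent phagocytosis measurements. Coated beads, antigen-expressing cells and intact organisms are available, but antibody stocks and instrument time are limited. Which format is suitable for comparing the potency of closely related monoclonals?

Coated beads are the best choice for ranking closely related monoclonals. They give consistent antigen density, use little antibody and read quickly by plate-based flow cytometry.

A good starting point is 1 µm fluorescent neutravidin beads with biotinylated antigen, at about ten beads per THP-1 cell and 25,000 to 50,000 cells per well. Run eight fourfold dilutions from 10 µg/mL in duplicate, which takes under 2 µg of each antibody in 50 µL opsonizations. Include isotype, no-antibody and reference antibody controls. Choose an uptake time that keeps the signal below saturation, then compare EC50 and maximum phagocytic score over three runs.

The other formats are better in particular cases:

- Antigen-expressing cells are preferable when the epitope depends on membrane context or native oligomers, or when the real target is a cell. Expression varies, and trogocytosis can be mistaken for engulfment.
- Intact organisms give the most relevant antigen density and accessibility, but preparations vary enough to hide small differences. They are best saved for confirming the top two or three antibodies. Titrate afresh when you do, since potent antibodies to circumsporozoite protein can drive neutrophil uptake of live malaria sporozoites at a few ng/mL, well below where bead activity disappears. Other organisms may behave differently, so start with a wide range.

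If the curves overlap, reduce the antigen coating, because dense antigen lets avidity mask affinity differences. Compare antibodies on the same Fc backbone unless Fc is the variable, and check for aggregates, which can inflate uptake. For Fc variants aimed at FcγRIIIa, use primary macrophages, since THP-1 cells express little of it.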